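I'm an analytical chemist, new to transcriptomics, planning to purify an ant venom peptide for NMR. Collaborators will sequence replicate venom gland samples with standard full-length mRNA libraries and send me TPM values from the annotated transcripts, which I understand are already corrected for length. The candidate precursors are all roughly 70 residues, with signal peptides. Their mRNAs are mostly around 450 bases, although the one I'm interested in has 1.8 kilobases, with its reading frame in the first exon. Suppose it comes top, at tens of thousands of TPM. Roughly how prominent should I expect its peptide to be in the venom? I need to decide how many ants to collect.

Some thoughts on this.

The natural expectation is that the top venom gland transcript gives a major peptide. Tens of thousands of TPM means a few percent of the transcript molecules, and length correction should make that comparable across your candidates. Differences in translation and processing loosen the relationship, but similar small secreted precursors give little reason to expect a huge mismatch, and replicates will reveal sampling noise.

What could make the peptide scarce anyway? TPM credits reads from anywhere along an annotated transcript to the whole thing. Your reading frame needs only about 210 of those 1,800 bases, so nearly nine tenths of the sequence being counted says nothing directly about your peptide. The transcript is also four times as long as its peers, with further exons apparently contributing no coding sequence.

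It might simply have a long untranslated tail. If the real message were shorter than annotated and still contained your reading frame, TPM would even understate it. However, a stop codon well upstream of a splice junction often marks a message for decay, which sits awkwardly with coming top. Venom genes also often occur in tandem clusters, where annotation can join neighbours together. Your first exon could thus be attached to a different, heavily expressed gene that supplies most of the reads. Every replicate would repeat that error, and length correction wouldn't remove it.

Given that odd structure, I think borrowed signal is the more likely reading, though I can't be sure without the alignments. I would plan for a minor component, possibly an undetectable one, and wouldn't calculate an ant count from this TPM. Ask your collaborators to compare read depth over the reading frame itself with the downstream exons and the other candidates' reading frames. Then quantify the peptide by LC-MS in venom from a few dozen ants, ideally against a synthetic standard, and divide your NMR requirement by the recoverable yield per ant.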